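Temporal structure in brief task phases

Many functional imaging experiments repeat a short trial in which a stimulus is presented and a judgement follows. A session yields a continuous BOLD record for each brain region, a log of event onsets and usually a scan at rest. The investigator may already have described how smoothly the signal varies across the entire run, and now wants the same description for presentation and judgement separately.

Concatenate equal, onset-aligned segments of each phase, and estimate the exponent by detrended fluctuation analysis over a shared range of small scales. Do not use the intact run as the baseline. Concatenation itself generally raises the task exponent, perhaps by a few tenths, leaving it near that of segmented rest. Instead, cut and shuffle rest to match both segment length and total length. Compare phases with one another and with this reference within each region, where differences can survive that a brain-wide mean conceals. The rise is not established for every design, so measure it in yours.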